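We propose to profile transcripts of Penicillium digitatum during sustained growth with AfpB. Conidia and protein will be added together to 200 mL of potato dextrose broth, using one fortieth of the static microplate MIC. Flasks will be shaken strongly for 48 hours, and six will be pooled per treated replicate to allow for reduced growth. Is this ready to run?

The proposal treats a fraction of an MIC as though it meant the same thing in any vessel. Yet potency is measured under particular culture conditions, and a dose that is mild under one set may be overwhelming under another.

AfpB shows such a shift, still unexplained. In shaken flasks dosed at inoculation, roughly MIC/60 can prevent growth, and MIC/130 leaves about a twentieth of normal biomass. Your dose exceeds both, so pooling will probably combine six empty flasks.

I would hold the main run and add a pilot under its exact conditions. Test twofold steps from MIC/16 to about MIC/1,000, include an untreated flask, and weigh everything at 48 hours. Expect the usable dose to be well under MIC/100, go lower if nothing grows, and set the pool size from the yield at that dose.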